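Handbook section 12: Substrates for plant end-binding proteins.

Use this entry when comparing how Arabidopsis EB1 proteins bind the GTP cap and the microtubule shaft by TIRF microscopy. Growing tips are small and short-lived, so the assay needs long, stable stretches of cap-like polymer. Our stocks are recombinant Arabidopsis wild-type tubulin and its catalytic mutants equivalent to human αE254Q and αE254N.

1. Begin with 20% Q and 80% N. Pure human Q, although the most conservative mutant, curves, assembles too fast and probably underexpands, so do not assume plant Q is faithful.
2. Titrate Q at constant total tubulin, sampling 5–30% closely, because the starting ratio is established only for human α1B/βIII.
3. Select straight, uniformly decorated microtubules growing at plant wild-type speed, since decoration alone cannot establish fidelity.
4. Compare nucleation, stiffness and protofilament number with wild type, because untuned properties provide independent evidence.
5. Label affinities as mimic values, since the human blend binds EB3 roughly threefold more tightly than native tips do.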